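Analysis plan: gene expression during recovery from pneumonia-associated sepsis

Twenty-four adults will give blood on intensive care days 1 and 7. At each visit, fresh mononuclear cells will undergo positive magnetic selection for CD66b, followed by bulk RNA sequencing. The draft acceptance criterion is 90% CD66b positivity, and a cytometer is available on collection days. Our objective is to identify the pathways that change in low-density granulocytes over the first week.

**Rationale.** The acceptance criterion cannot establish lineage. In sepsis, the product may include CD66b-low CD14⁺CD15⁻ monocytic cells as well as CD66b-high CD14⁻CD15⁺ granulocytic cells, and both score as positive. A shift in their proportions between visits could masquerade as pathway regulation. Evidence on the size of this problem is sparse, so we will measure it directly.

**Composition.** The principal requirement is a CD66b-by-CD14 plot for every patient at both visits. Input and product will be stained for viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. Analysis will use live singlets and a scatter gate that retains monocytes. Fluorescence-minus-one controls will define positivity, and the observed populations will define the low/high boundary. CD15 will be supportive only, as its separation can be poor in sepsis. Both subset percentages will be tabulated per sample.

**RNA contribution.** Monocytes usually provide more RNA per cell than mature neutrophils. For monocytic fraction f and relative yield r, their share is fr/(fr + 1 − f). Assuming r = 5 for illustration, a change in f from 0.05 to 0.20 raises that share from 21% to 56%. We will calculate it over a range of r values.

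**Expression analysis.** We will examine whether VCAN and CSF1R rise with f. Each gene will be modeled by patient and visit, then again with f added. Both estimates will be reported. Changes that disappear on adjustment will be flagged as possibly compositional.

**Confirmation.** Claims specific to granulocytes will require sorted CD66b-high CD14⁻ cells, which we will collect in parallel when yield permits. CD14 depletion before selection is an acceptable substitute if composition is rechecked.

**Terminology.** Bulk samples will be described as CD66b⁺ cells enriched from PBMCs, with their granulocytic and monocytic percentages. The subsets may be called PMN-MDSC-like and, if HLA-DR is low, M-MDSC-like. Unqualified myeloid-derived suppressor cell (MDSC) labels would require demonstrated T-cell suppression by the subset concerned.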